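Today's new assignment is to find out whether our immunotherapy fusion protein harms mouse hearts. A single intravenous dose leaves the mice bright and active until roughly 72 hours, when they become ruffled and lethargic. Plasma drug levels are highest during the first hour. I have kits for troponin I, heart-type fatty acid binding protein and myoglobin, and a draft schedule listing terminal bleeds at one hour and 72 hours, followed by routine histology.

These markers accumulate while heart cells leak, which may start hours after dosing and stop before the mice sicken. Both drafted bleeds could therefore read normal despite lasting damage, and light microscopy might show nothing either. I'll move them to about 24 and 48 hours, each with matched vehicle controls, and request a 6–8-hour group. I want both main times because labs get mixed results, with troponin either dropping after 36 hours or staying up at 48. Any spare mice will go toward a time course to check ours.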